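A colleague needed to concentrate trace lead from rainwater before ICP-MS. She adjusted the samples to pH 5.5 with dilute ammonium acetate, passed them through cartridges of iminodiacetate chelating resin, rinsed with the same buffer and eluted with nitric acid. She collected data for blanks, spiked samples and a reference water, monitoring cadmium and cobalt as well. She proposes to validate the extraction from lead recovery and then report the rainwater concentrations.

Her plan is appropriate. Lead recovery in a dilute buffer becomes misleading when it is offered as evidence that an immobilised DNA sequence recognises lead. The backbone and support can then retain divalent metals indiscriminately, which is why lead aptamers on Sepharose call for loading and washing in 5 mM MgCl₂ at pH 6.0, with control DNA alongside.

These cartridges contain iminodiacetate resin. There is no DNA, and broad capture of metals by chelation is the intended mechanism. Cadmium and cobalt in the eluate are expected, and the mass spectrometer distinguishes them from lead. Neither a magnesium medium nor a sequence control would help answer her question.

She should proceed with the usual calculation. Spike recovery is 100 × (lead mass recovered from the spiked sample − lead mass recovered from the unspiked sample) / mass added. The rainwater concentration is the blank-corrected eluate concentration multiplied by eluate volume and divided by sample volume. Provided the blanks, spikes and reference water meet the laboratory's normal limits, she can report her results.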